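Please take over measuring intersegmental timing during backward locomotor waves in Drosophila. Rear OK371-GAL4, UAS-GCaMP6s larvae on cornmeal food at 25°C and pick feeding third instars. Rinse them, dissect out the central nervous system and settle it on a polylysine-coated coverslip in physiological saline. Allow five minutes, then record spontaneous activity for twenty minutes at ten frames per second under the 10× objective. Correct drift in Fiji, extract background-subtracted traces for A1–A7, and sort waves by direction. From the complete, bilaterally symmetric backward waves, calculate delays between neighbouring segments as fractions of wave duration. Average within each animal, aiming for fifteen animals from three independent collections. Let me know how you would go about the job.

An isolated larval nervous system must first produce enough backward waves to measure. Without sensory input, it normally generates both forward and backward fictive waves, so twenty minutes should yield usable events in most preparations. These waves are slower than crawling in an intact larva, and the results will describe centrally generated timing.

That slowness also eases concern about temporal resolution. As a rough estimate, delays between neighbouring segments are several hundred milliseconds, spanning several frames at ten per second. GCaMP6s decays slowly, but its rise remains distinct, and a lag shared by all segments largely cancels when their times are subtracted. Expressing delays as fractions of wave duration then accommodates differences in speed.

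Segment assignment is another possible difficulty because OK371 labels many glutamatergic neurons, including motor neurons whose processes can cross segment boundaries. Nevertheless, the repeating motor neuropil is distinguishable at 10×, and the question concerns segmental populations rather than individual cells. Removing the muscles eliminates contraction artefacts, while polylysine and registration address residual drift. Restricting analysis to complete, symmetric waves excludes turning-like and aborted events, which suits the stated measurement.

The job should go ahead as planned, with good confidence that these risks will not materially distort the result. Rear the larvae at 25°C, rinse and dissect feeding third instars, mount each nervous system in saline, wait five minutes and record for twenty. Correct drift, extract background-subtracted traces from both sides of A1–A7, and identify backward waves as those travelling from A1 towards A7. For each complete, symmetric wave, divide the six neighbouring delays by wave duration, then average within each animal and summarize the fifteen animals from the three collections.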